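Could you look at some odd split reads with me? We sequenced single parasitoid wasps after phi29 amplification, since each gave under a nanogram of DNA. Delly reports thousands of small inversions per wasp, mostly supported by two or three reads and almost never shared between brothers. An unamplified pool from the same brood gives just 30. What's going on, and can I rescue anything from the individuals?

Those are almost certainly phi29 chimeras. During amplification, a displaced strand can prime on a nearby strand and copy back the other way, producing an inverted junction, usually within about 10 kb. They arise independently in each reaction, which explains the weak support, lack of sharing and clean pool. If the brothers are haploid sons of one mother, a real variant she carries should appear in about half or all of them.

To confirm, view a dozen private calls in IGV. Chimeras show a few inverted reads among many normal ones, whereas a real junction in a haploid male should involve nearly every read crossing it.

You can still rescue a good deal:

- SNPs and small indels should be usable. Mark duplicates, call jointly as haploid, and start by requiring 8 to 10 reads with 90% supporting one allele. Treat poorly covered sites as missing.
- Inherited inversions can be genotyped. Inspect the pool's 30, pass the convincing ones to Delly with -v, and check the junction read counts in each wasp.
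- Additional inversions are worth considering if they have both junctions, at least five supporting reads with distinct start positions, and almost no reference reads. Prioritise those shared by brothers.
- Crossover mapping from SNPs should work, provided several consecutive markers support each switch.

I would give up on small private inversions and depth-based copy number, since chimeras swamp the first and uneven amplification distorts the second. Validate anything important by junction PCR on unamplified DNA, such as leftover pool, because the amplified material contains the artefacts.

Next time, skip phi29 and use a low-input tagmentation or ligation library with roughly 10 to 14 PCR cycles, which can work from a few hundred picograms. If you must use phi29, split each extract into two reactions beforehand and keep only junctions found in both.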